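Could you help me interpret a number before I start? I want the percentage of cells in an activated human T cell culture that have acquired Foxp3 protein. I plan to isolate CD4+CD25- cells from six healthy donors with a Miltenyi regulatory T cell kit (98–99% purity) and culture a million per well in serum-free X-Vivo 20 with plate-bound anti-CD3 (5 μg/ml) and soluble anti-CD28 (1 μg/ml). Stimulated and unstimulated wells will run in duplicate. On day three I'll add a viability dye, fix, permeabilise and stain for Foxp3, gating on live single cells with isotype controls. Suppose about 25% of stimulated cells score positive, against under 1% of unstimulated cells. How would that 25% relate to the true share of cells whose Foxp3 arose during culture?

A day-three stain cannot tell when a cell acquired Foxp3, so the question is how much of the 25% could come from cells that were already positive. At 98–99% purity, contaminants contribute at most 1–2% of the starting cells, even if all are regulatory T cells. A few CD25-negative cells also carry Foxp3, but your unstimulated wells include both sources and read under 1%.

To reach 25%, a starting population of 1–2% would need roughly four to five more doublings than the rest of the culture. Three days doesn't allow that. T cells take more than a day to begin dividing, and regulatory cells generally proliferate less than conventional cells under this stimulation. Selective survival could only explain it if nearly all the conventional cells died. Carryover should therefore account for roughly a percentage point or two at most.

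Your 25% would be a good estimate of the true share: about a quarter of the live cells on day three express Foxp3 that arose during culture.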